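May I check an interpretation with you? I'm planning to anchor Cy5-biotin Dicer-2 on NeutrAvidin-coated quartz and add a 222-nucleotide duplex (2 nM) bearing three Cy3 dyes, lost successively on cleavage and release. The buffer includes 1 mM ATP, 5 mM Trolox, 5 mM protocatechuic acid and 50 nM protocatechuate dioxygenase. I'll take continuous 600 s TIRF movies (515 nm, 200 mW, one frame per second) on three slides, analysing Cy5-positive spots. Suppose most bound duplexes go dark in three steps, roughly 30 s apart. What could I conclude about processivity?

Counting intensity steps was developed largely on stationary complexes, where each step marks one dye bleaching. Using steps to count cleavages requires that dyes last much longer than the reaction. Here, a duplex that stays bound to Dicer-2 without being cut will also go dark in three steps, and the Cy5 signal does not distinguish it from one being diced.

For bleaching to explain the result, each dye would need a mean lifetime of roughly 60 to 90 s. A 60 s lifetime gives average waits of 20, 30 and 60 s as three, two and then one dye remain. Trolox and oxygen scavenging can extend Cy3 survival to many minutes under gentle illumination, but 200 mW applied continuously could well bring it down to about a minute, depending on optical losses and the illuminated area. Recording one frame per second does not reduce that dose. Cleavage could plausibly occur on the same timescale, so neither explanation can be dismissed, and three slides would reproduce either equally well.

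The timing offers some help. Bleaching predicts exponentially distributed waits that lengthen roughly as 1:1.5:3, whereas several cleavages between labels could give peaked distributions that reflect dye spacing. An approximate 30 s spacing is too coarse to separate these.

As planned, the experiment would show prolonged binding but would not establish processivity. The deciding test is to image the same duplex on cleavage-dead Dicer-2, or tethered directly to the surface, under identical illumination, and then repeat the active reaction with severalfold less light. Bleaching will slow with the reduced dose, while cleavage will keep its pace. If control dyes last several hundred seconds and the 30 s steps persist and require active enzyme, the traces would support successive cleavages within one binding event.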